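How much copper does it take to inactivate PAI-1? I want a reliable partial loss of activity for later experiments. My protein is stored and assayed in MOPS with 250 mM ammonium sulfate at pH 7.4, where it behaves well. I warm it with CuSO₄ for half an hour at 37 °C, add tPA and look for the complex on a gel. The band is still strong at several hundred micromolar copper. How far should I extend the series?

The detail that stands out is the 250 mM ammonium sulfate in your reaction. It helps keep PAI-1 active, but it also suppresses inactivation by copper. Expect a 30-minute midpoint beyond 1000 µM there, against roughly 150 µM when the salt is 100 mM. Change the buffer before you extend the series.

Leave your stock cold in high salt. At the last moment, exchange or dilute it to give 4 µM protein in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. That is a 2.5-fold drop in salt, so don't count on a small addition of diluent being enough. Repeat your incubation with zero and 5–1000 µM CuSO₄, adjusting the solutions beforehand because copper lowers the pH.

Express each background-corrected band as a fraction of a copper-free sample warmed alongside it, and pick your dose from a plot against log concentration. The midpoints I quoted rest on limited data, so run your old buffer in parallel. That will also show whether dilution really restores sensitivity in your preparation.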